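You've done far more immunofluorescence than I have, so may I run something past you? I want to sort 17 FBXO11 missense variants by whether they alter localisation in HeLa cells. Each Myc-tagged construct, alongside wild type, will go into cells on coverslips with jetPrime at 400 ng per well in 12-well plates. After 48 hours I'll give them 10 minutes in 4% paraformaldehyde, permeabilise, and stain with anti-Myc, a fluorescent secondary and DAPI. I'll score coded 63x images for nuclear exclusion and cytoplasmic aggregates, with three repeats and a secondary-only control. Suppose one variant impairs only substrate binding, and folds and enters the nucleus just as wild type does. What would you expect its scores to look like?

I'd expect it to score like wild type, with mainly nuclear Myc staining and the same low background of cells showing nuclear exclusion or cytoplasmic aggregates.

Your two scores report where the protein ends up and whether it clumps. This variant folds normally, so it has no particular reason to aggregate, and it is imported normally, so it should accumulate in the nucleus. The antibody sees the tag regardless of whether a substrate is bound.

I do wonder for a moment whether substrate binding helps hold FBXO11 in the nucleus. But for that to produce exclusion, the unbound protein would have to leave much faster than it enters. A protein of roughly 100 kDa doesn't readily diffuse out through nuclear pores, and nothing you've described would give it a new export signal. At most I'd imagine a subtle change in the pattern within the nucleus, which neither score counts.

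You'll probably see a few aggregates in the brightest cells after 48 hours of transient expression, but wild type will do that too. Across your three coded repeats, the variant's percentages should fall within about the same spread as wild type's, and the secondary-only coverslip should be essentially dark.

So it belongs in your "localisation unchanged" group, and that would be the correct classification. That label doesn't mean the variant is harmless, since its binding defect is real and simply leaves the protein in the right place.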